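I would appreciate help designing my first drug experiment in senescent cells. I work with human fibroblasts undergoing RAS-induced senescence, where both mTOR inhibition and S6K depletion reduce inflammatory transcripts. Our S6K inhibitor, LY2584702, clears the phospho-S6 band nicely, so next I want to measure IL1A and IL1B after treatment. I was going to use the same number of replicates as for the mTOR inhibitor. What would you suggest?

You will probably need many more replicates. Expect LY2584702 to lower these transcripts only slightly, however clean the blot looks. The band is a poor guide in both directions, since silencing either S6K alone reduces cytokines while leaving it almost unchanged. The reason is unknown, and the evidence is limited to this compound in one fibroblast model.

Begin with a pilot that splits independent inductions between drug and vehicle, and find the standard deviation s of the paired ΔCt differences. Until you have drug data, use a working assumption of 20% lower expression, or 0.32 cycles. Run about 9.5(s/0.32)² + 3 pairs for 80% power at two-sided α = 0.025 per transcript. An s of 0.35 would mean 15 pairs. You may still see no change, so report what the confidence interval excludes.

Start with 2 µM LY2584702, using 25 nM Torin1 and double S6K knockdown as positive controls, and replace the drugs every two days. Confirm that LY2584702 spares phospho-4EBP1 and preserves arrest. With working controls, a weak response is believable, but S6K may still matter.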